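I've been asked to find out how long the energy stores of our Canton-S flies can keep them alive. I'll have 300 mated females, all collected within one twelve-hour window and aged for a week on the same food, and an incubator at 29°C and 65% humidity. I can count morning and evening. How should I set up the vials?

Mixed ages would normally be the first concern, but your collection window is tight enough. The harder part is that you want to withdraw one thing, energy, and attribute death to its absence. Whatever replaces food alters other conditions as well, and any that hasten death will make the stores seem smaller.

With flies, the customary phosphate-buffered saline (PBS) agar can understate the answer by days. Females live longer on the mineral base of the holidic diet, up to about ten days at your temperature, although the evidence is thin and the cause unsettled.

For a litre of that base, autoclave 20 g agar in 850 mL water and cool to 60°C. Add 100 mL sterile buffer containing 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. From separate stocks, add 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O, then make up to volume. Verify these recalled amounts against the published formula.

House 15 flies per vial and transfer every second day. Include PBS agar, water agar and pH-matched base without acetic acid for comparison, and measure triglyceride and glycogen near death before calling the stores exhausted.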